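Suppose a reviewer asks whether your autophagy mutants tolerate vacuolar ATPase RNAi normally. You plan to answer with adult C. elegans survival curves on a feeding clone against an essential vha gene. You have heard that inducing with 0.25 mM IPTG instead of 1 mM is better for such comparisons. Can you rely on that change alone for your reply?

The customary assay uses only 1 mM, and it can make a vulnerable mutant appear normally tolerant. At that dose, rrt-1 RNAi kills gcn-2 and wild-type adults about equally early, hiding a deficit of around 10% that shows at 0.25 mM.

The lower dose is well supported for gcn-2, where it reveals sensitivity with two alleles and with krs-1 RNAi as well. The evidence for masking at 1 mM is narrower, resting on rrt-1 and one allele. Applying either point to autophagy mutants on vha RNAi is an extrapolation, so include both doses.

Induce liquid vha and empty-vector cultures at 0.25 and 1 mM before seeding. Run mutants and wild type concurrently on each, with about 100 adults per group on several plates. At each dose, compare the genotypes after scaling to their own controls, and then repeat the experiment.

Send the reviewer both comparisons. Report increased sensitivity if either dose reproducibly shows it, and otherwise report no detectable increase at the two doses tested.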